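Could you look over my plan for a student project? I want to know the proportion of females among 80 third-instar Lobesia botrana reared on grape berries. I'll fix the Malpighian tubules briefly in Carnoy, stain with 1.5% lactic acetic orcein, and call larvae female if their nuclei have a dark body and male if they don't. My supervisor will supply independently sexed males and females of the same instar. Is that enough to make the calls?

Stain your known males and females alongside each batch of unknowns, and read those controls first. You should see a single clear body in the oval nuclei of the females and none in the males. That confirms both the preparation and your eye.

Absence of a body becomes misleading in this species when the larvae are older. In the highly polyploid nuclei of fifth-instar females the body is tiny, and some nuclei look just like a male's. Your larvae are third instars, whose lower-ploidy nuclei show it plainly, so the ordinary reading holds and you need no additional validation series.

Keep the fixation and stain as you describe them. Code the slides, then examine a good spread of intact nuclei from each larva. If a slide is too pale or damaged to read, set it aside as unscored, and if the female controls stain poorly, sort that out before reading the batch.

With the controls reading correctly, record larvae with the body as female and well-stained larvae without it as male, and divide the females by the total scored.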